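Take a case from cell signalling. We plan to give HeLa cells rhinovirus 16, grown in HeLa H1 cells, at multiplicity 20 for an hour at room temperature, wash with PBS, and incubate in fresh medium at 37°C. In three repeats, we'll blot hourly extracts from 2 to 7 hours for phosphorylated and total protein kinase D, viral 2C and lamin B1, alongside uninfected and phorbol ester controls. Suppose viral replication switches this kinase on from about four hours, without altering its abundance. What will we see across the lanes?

If these blots misled you despite good controls, the likeliest weak point would be the inoculum. Your uninfected cells never meet the other material in the virus stock, and phorbol ester only shows that the kinase and antibody respond. Cell debris, cytokines or Toll-like receptor agonists could in principle activate protein kinase D without any replication.

For that to change the pattern, though, the material would have to survive the wash and either sustain a signal for hours or start one after a long delay. Receptor-driven activation of this kinase usually appears within minutes to an hour, so it should be fading or already visible in your first lanes. A stock grown in HeLa cells also has no obvious source of bacterial agonists unless contaminated. A quiet start followed by a rise alongside 2C would fit carryover poorly. UV-inactivated virus would test this formally, but I wouldn't expect it to alter the reading.

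The other possibility is that late cell damage distorts loading. At multiplicity 20, nearly all cells are infected together, and some may round up by seven hours. Substantial loss is unlikely that early, however, and total kinase and lamin B1 would expose it.

You should therefore see little or no phosphorylated kinase in uninfected cells and at two and three hours, then a band appearing at about four hours and strengthening or staying high through seven. Viral 2C should be absent from both controls, become detectable at roughly three to five hours depending on the antibody, and accumulate thereafter. Total kinase and lamin B1 should stay essentially even, although the phosphorylated kinase may migrate slightly more slowly. The phorbol ester lane should show strong phosphorylation with unchanged total kinase. The ratio of phosphorylated to total kinase will thus rise in step with viral protein accumulation.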